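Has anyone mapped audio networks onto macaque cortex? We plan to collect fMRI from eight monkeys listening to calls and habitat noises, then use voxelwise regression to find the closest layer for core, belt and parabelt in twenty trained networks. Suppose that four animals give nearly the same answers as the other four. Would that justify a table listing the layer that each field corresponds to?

That would show that regression is repeatable, leaving dependence on the metric untested. In human auditory fMRI, group-averaged choices also replicate closely under representational similarity analysis (RSA), yet agree only weakly with regression's. How large that gap is in macaques isn't established, so measure it before drawing up the table.

In each monkey, use cross-validated ridge regression to find every voxel's layer with the highest noise-corrected explained variance, and take each field's median. Add RSA: z-score voxels and units, get one minus the Pearson correlation for each pair of sounds, and find the layer whose dissimilarities best match the field's by Spearman correlation. Rescale choices to run from 0 to 1 and average across animals.

Over your 60 network-field combinations, calculate three correlations: half against half for regression, half against half for RSA, and regression against RSA. If the third is well below the other two, the assignments depend on the method.

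Then test depth differences between fields under each metric, paired within network. Give the table a column per metric, and argue from their common ordering.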